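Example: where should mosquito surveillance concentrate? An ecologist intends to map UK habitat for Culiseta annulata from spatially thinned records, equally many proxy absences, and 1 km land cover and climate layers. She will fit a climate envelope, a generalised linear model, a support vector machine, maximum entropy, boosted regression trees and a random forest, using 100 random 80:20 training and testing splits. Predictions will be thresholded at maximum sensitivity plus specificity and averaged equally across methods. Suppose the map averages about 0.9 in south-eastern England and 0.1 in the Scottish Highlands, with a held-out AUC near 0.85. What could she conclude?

Equal weighting raises the question of whether one weak method, perhaps the climate envelope, could be driving the pattern. Each method supplies only a sixth of the average, however, and the regional gap is about 0.8. Dropping any one would leave the south-east at roughly 0.88 or more and the Highlands at 0.12 or less. The contrast therefore reflects broad agreement, and the held-out AUC indicates good discrimination between records and proxy absences.

She can conclude that south-eastern England is much more suitable for Culiseta annulata than the Highlands, reading the scores as model agreement on suitability. Of the two regions, the south-east should get priority for surveillance of this species.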